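A billion vector genomes sounds like a small dose to someone who delivers genes. Used to model vascular malformations in a newborn mouse, it produces dozens of brain lesions. Customary doses are meant to reach many cells, but sparse lesions need rare events, and newborn vessels are possibly more susceptible.

Customary timings can fail too. Strand displacement on peptide nucleic acid takes roughly ten times longer than all-DNA rules predict, or more, probably partly because stronger pairs must break. In each case, a familiar number carries assumptions from its source into a system where they no longer hold.

**Exercise**

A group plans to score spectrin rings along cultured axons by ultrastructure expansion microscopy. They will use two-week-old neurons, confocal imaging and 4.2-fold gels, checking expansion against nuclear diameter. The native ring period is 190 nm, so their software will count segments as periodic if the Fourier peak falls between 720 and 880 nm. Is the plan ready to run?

**Solution**

Gel and nucleus correspond to ordinary gene delivery and all-DNA reactions: they supply the number. The spectrin lattice is the different system that receives it. The resemblance is one of logic, so it does not show that the rings will deviate, or in which direction. If they do, intact segments could be scored as lacking rings.

Such deviations occur within single cells. In *Trypanosoma brucei*, corset microtubules lie about 300 nm apart, an apparent sixfold expansion, although the gel, cell length and round axonemes indicate about 4.7-fold. The probable explanation is differing composition.

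The group should therefore pilot about ten straight, in-plane segments, searching 0.8–2 times the prediction, or roughly 640–1,600 nm. Inverse-transforming the dominant band should restore the rings, and excluding it should largely remove them. They should then centre the window on the measured mean and make it wide enough to cover the variation between segments.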